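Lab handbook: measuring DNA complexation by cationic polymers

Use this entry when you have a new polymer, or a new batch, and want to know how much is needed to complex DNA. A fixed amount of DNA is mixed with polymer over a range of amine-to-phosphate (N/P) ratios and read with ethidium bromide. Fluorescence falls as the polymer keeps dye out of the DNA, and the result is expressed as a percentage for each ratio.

A quick calculation with one dye-only blank can report complete exclusion while substantial DNA remains accessible. Some polymers quench the dye directly, and PNIPAm-graft-PEG-block-polylysine can do so by about 25%. The first step below is therefore the essential one.

1. Make a DNA-free blank for every polymer at every concentration. Match the dye, buffer, incubation and heating, so that it represents the background of its sample.

2. Read dye alone (B), free DNA with dye (D), polyplexes with dye (S) and matched blanks (P) on one plate, so that all values are comparable.

3. Find q = 1 − P/B at each concentration. The dye-only blank is adequate only if q is always zero within error. You must measure this because the 25% figure has limited support and no established mechanism.

4. Compute 100 × (S − P)/(D − B). Free DNA keeps B as its blank because it contains no polymer. Using B everywhere lowers the answer by 100 × qB/(D − B) percentage points, which matters most with high background and little residual signal. If D is five times B and q is 0.25, you lose about six points.

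5. Look for a plateau in the corrected curve, to see whether more polymer still changes anything. Raw values below B suggest quenching, but neither their absence nor tight replicates rule it out.

6. Confirm binding by gel retardation, because the subtraction is approximate. Bound polymer may quench differently from free polymer, and intercalated dye may be quenched too.

7. Label the result relative dye accessibility. It does not give the fraction of uncondensed DNA, and loose particles can exclude dye well, so examine compactness by light scattering.

8. If matched blanks were omitted, state only a provisional range and repeat the measurement. A polymer that quenches may still complex DNA very well, but you need the blanks to put a number on it.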